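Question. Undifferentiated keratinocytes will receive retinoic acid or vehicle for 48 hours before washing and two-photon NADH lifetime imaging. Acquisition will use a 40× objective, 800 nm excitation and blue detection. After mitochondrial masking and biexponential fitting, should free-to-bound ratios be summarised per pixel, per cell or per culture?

Model answer. Each option presumes that a crowded specimen has only one source of blue light. Overlapping sources get counted together, however the readings are averaged. Likewise, spores almost devoid of dipicolinic acid can seem normal because something unidentified absorbs at the assay wavelength.

Here keratin emits alongside NADH, even inside mitochondrial masks. Its 1.5 ns lifetime merges into a well-fitted slow component, so the ratio should read low, and altered keratin expression could imitate altered metabolism.

Summarise per independent culture, but validate the quantity first. Excite at 720–750 nm, below the steep increase in interference at about 780 nm. Confirm the choice with a 725–810 nm sweep against keratin-free cells. Immunoblot keratin in both groups, and silence keratin 5 or 14 where feasible. Then compare amplitude-weighted lifetimes, treating amplitude ratios as only apparent.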